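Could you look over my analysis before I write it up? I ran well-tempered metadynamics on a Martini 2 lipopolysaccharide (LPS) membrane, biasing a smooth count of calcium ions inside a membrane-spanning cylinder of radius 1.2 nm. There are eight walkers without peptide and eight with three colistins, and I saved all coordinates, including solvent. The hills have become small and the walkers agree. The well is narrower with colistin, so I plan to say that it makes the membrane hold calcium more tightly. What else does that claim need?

It needs evidence that both membranes stayed mobile. Martini 2 LPS can freeze, along with its ions and water, as calcium is withdrawn, and colistin makes this happen with less withdrawn. Metadynamics drives the same depletion as umbrella sampling, so your narrower well could reflect a frozen patch. Hills shrink wherever bias accumulates, and walkers can agree because they all froze.

1. Convert the count to ξ = N/(πr²). Track phosphates in the cylinder as well, since they tend to leave with the calcium.

2. Your walkers move through ξ, and pooling their frames could blur several frozen arrangements into something that looks liquid. Use continuous stretches of equal length at nearly constant ξ. If these are too short, restart snapshots under fixed restraints and analyze a final microsecond from each.

3. For every stretch, make separate time-averaged lateral density maps of calcium, core sugars and headgroup water. Sharp spots indicate immobile beads. Give water the most weight, because LPS is sluggish even when unfrozen.

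4. On those frames, calculate each lipid A phosphate's root mean square fluctuation, √⟨|x − ⟨x⟩|²⟩. Plot the mean against ξ, with an unbiased, peptide-free run as the reference.

5. Place each system's onset where fluctuations fall and spots appear. Compare early and late blocks to see when this happens.

6. Shade the frozen ranges on your profiles, and fit F = k(ξ − ξ₀)² + c near each minimum ξ₀. A lower k means easier displacement only where both systems are mobile. If they share no such range, or stiffening follows freezing, say that the effects cannot be separated.

7. Test the direction with atomistic runs, with and without colistin, examined in the same way.

The evidence for this behavior is narrow, and excluding frozen ranges is only a precaution. Polymyxins also order real LPS, so describe any freezing as a suspected artifact.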